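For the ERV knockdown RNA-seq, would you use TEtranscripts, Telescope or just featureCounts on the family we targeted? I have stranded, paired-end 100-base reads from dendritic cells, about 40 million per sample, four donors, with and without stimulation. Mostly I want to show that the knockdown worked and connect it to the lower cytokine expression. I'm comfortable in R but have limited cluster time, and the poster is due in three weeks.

I'd use TEtranscripts, specifically its TEcount command, and then DESeq2 in R. It handles multimapping reads and counts genes and ERV subfamilies together, so one table covers the knockdown, the other families and the cytokines.

Align once with STAR, setting both outFilterMultimapNmax and winAnchorMultimapNmax to 100, and write unsorted BAMs. Run TEcount on each sample in multi mode, using the authors' TE annotation for your genome build. Check strandedness, which is reverse for most dUTP libraries. Allow roughly 40 GB of memory for STAR and several hours per sample overall, and test one sample before submitting the rest as an array. Existing BAMs are only suitable if they retained enough multimappers.

In DESeq2, use donor + knockdown + stimulation + knockdown:stimulation, estimating size factors from the genes. Extract the knockdown effect in stimulated cells as your main comparison. The interaction tests whether the response to stimulation changes, though power will be modest with four donors. Look at the internal and LTR entries for your family separately, since they're annotated under different names.

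Check the other expressed ERV families in both conditions too, however distantly related. Knocking down one may lower others, possibly through interferon or NF-κB feedback on their promoters. If that happens in your cells, link the lower cytokines to a fall in several families after targeting one.

For the poster, show target family expression with lines joining each donor's samples, a cytokine heatmap, and each donor's ERV change against their cytokine change. Keep that last plot descriptive, since four points can't establish a correlation. Add fold changes for the untargeted families, calling one spared only if its confidence interval excludes a meaningful drop.

If the knockdown looks weaker than expected, untargeted copies within host introns may be diluting it. That's when Telescope earns its time, because it can identify which loci fell, and you can reuse the alignments. Otherwise, leave it for the paper.

If cluster time runs out, featureCounts with fractional multimapper counting is a reasonable family-level fallback. Count all genes and ERV families, because you can't normalise or judge specificity on the targeted family alone. Aim to have counts by the end of week one, leaving two weeks for analysis and figures.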